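Solids that we treat as inert can bind a surprising amount, because countless weak contacts act together. When vesicles are held on beads and pulsed to load them with RNA, for instance, the beads pick up RNA of their own. The assay reports it as cargo, attributing to the vesicles something the equipment did.

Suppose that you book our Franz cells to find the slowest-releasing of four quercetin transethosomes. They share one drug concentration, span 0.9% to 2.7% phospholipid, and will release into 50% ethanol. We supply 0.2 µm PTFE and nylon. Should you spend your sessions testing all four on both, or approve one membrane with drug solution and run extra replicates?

Your vesicles will also spend hours against a large surface. The membrane replaces the beads, and drug detained there will look like drug still encapsulated. Nylon and PTFE give almost identical solution rates, yet nylon can move the richest formulation from fastest to slowest, probably by interacting with the vesicles. Extra replicates would only make you surer of the wrong winner.

We recommend all four on both, with a solution control and about six cells per combination. Never drop the 2.7% sample. Soak membranes in receptor medium for an hour, measure rate and lag, and assay retained quercetin after 15 minutes of sonication in ethanol. Since a membrane can manufacture a large solution-to-formulation gap, choose instead by consistently short lags and low retention.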